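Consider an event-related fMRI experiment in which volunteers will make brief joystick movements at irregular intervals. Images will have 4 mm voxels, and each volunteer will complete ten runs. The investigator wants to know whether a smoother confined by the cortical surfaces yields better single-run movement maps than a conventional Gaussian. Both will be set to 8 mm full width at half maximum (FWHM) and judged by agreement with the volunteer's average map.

The conventional test gives two smoothers the same FWHM and credits any difference to anatomy. It overlooks that both may damage the map, and that equal widths do not deliver equal averaging.

In motor mapping with 4 mm voxels at 6–12 mm FWHM, constrained smoothing agrees better with a many-run average than Gaussian smoothing does, yet both are worse than none on Dice overlap and absolute error. This ranking concerns uncorrected maps and an unsmoothed reference containing the scored runs, which may tilt it toward less smoothing.

Whatever the timing of the movements, a constrained smoother severs connections across the white and pial surfaces and so averages fewer voxels. The relative contributions of this weaker averaging and of reduced leakage have yet to be separated. Proceed as follows.

1. Analyze each run unsmoothed and with each method at 3, 6, 9 and 12 mm. The unsmoothed result distinguishes a gain from a smaller loss.
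2. Build each run's reference from the other nine, so that they share no run's noise.
3. Choose the deciding metric in advance. Dice is twice the number of shared active voxels divided by the sum of the two active counts. Absolute error is the mean unsigned voxelwise difference. Smoothing shifts z-values and can worsen both while improving correlation.
4. Generate white noise on the volunteer's own grid, apply both smoothers at one FWHM, and measure the remaining variance in gray matter.
5. If the variances are similar, keep the FWHM match. If the constrained variance is higher, narrow the Gaussian until they agree. Spatial correlation in real noise makes this an approximation.
6. Rescore against the held-out references. For activation inference, use permutation tests, because constrained smoothing probably breaks random-field assumptions.

If the advantage vanishes, attribute it to smoothing less, and choose between the narrower Gaussian and none. If it remains, credit anatomy and use the constrained smoother at widths where it also beats no smoothing.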